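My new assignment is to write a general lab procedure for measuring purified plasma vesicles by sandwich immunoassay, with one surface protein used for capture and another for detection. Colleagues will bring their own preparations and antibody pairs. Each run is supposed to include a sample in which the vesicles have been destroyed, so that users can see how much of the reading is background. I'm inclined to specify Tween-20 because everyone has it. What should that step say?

I can't simply write "add detergent and call the remainder background." Anything presenting both proteins gives signal, intact or otherwise, and Tween-20 can increase it. My colleagues could end up discarding real vesicle measurements.

Nor can I just prescribe sonication, although 20 minutes can leave almost no signal. Knowledge of both effects is sparse, covering one commercial plasma standard with CD81/CD63 on digital beads. Other preparations and pairs may differ, so the step has to be a short qualification:

1. Aliquot one preparation for no treatment, for 1%, 5% and 15% Tween-20, and for 5 and 20 minutes of sonication with cooling.
2. Measure replicates of equal input, keeping detergent identical between each sample, its blank and its calibrators.
3. Rule out treatments whose blank-corrected signal stays or grows.
4. Where signal approaches the blank, confirm each antigen in its own assay, since epitope damage could mimic success.
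5. If nothing passes, start by varying the sonication or testing a stronger detergent.

I'll require this for each new material or antibody pair, and let people keep any detergent control that passes.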